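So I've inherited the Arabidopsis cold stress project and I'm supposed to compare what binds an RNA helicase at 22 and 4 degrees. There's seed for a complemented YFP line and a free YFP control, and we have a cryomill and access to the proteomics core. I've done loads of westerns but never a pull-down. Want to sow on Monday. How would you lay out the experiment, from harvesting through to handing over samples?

I'd do GFP nanobody pull-downs, which capture YFP, with label-free quantification. Two lines, two temperatures and four biological replicates make 16 samples. Sow extra for a pilot, and agree the handover format with the core first.

- Grow seedlings for 10 to 14 days, then move half to 4 °C. Use the project's established exposure, or start with three hours, matching light and harvest time.
- Harvest about 2 g per sample at its treatment temperature, freeze immediately in liquid nitrogen and cryomill.
- Extract in 2 ml per gram of 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol and 0.5% NP-40, with protease, phosphatase and RNase inhibitors. Clear twice at 16,000 g and equalise protein.
- Bind to 25 µl of bead slurry for one hour at 4 °C, mixing conditions within each batch.
- Wash three times in extraction buffer and three times without detergent, changing tubes for the last wash. Hand over frozen beads for digestion, keeping 10% for a western.

In the pilot, blot input, unbound and bound fractions. For a DEAD-box helicase, also compare 1 mM EDTA against 3 mM MgCl2 with and without 1 mM AMP-PNP, from extraction through washes, by silver stain. EDTA may retain partners by stalling ATP turnover, but disrupts ribosomes. Nucleotide can recruit some partners and displace others, so submit sets with and without it if affordable.

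If bait recovery is good but partners are scarce, try 1% formaldehyde crosslinking. An RNase-treated set would identify RNA-dependent partners.

Ask the core to test enrichment over free YFP, then compare temperatures normalised to bait, since cold may change helicase abundance.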